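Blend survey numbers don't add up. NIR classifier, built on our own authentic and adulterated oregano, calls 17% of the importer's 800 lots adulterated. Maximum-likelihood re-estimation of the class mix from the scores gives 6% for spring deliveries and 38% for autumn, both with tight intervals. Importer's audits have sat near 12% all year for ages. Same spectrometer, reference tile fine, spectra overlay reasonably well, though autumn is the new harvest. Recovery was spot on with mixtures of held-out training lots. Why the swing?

Most likely the new harvest has shifted your authentic oregano's scores. Maximum-likelihood re-estimation assumes only the class proportions change, so it can amplify a shift too small to see in overlaid spectra into a large swing in either direction. The tight intervals ignore that bias, and held-out training lots can't reveal it.

- Score 20 to 30 verified authentic lots from each season. An autumn shift towards adulterated confirms it. Retrain with both harvests and spiked samples, validating on separate lots.
- Check moisture and particle size, especially residuals near 1,940 nm. If drying and milling remove the shift, standardise preparation.
- A real rise is less likely, but send 20 flagged autumn lots for microscopy to check.

Don't quote the 6%, 17% or 38%. Even after retraining, take the rate from reference testing on a random sample from each season, regardless of score. Near 12%, 100 lots give about ±6 percentage points. The importer's audits may serve if sampled that way.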